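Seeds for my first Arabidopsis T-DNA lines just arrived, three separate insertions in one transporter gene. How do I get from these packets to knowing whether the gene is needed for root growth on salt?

First get confirmed homozygotes for each insertion, then compare them with wild type on salt plates. Allow four to five months.

Check each line's background and insertion site, as coding exons are likeliest to give nulls. Stratify about 16 seeds per line for three days at 4°C, keeping some in reserve, and grow on soil. Genotype with two PCRs, one using flanking primers and one using a flanking and a left border primer. SIGnAL's T-DNA primer tool designs these. Don't rely on kanamycin resistance, which often silences.

Sequence the junctions, check transcript loss by RT-PCR, and harvest homozygotes and wild-type siblings grown together, since seed history affects vigour. If you find only heterozygotes, self them.

Germinate sterilised, stratified seed on vertical half-strength MS plates with 1% agar at 22°C. After four or five days, transfer matched seedlings to 0, 50, 100 and 150 mM NaCl, which separates growth from germination effects. Include 200 mM mannitol as an osmotic match for 100 mM salt, and put wild type on every plate. Mark the root tips, scan after a week, and measure new growth in Fiji, using about 20 seedlings per genotype and treatment across several plates, in three experiments.

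A genotype by salt interaction in two independent nulls is convincing. If only one allele shows it, backcross and complement before believing it.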